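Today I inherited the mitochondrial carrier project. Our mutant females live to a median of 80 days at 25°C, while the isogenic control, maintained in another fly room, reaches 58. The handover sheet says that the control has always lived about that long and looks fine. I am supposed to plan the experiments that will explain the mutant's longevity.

First I need to know whether there is longevity to explain. A steady 58 days is no reassurance when healthy flies can reach 70–90. Symptomless Nora virus can persist in one stock regardless of isogenicity, and losing just over a quarter of control lifespan would create this gap. The evidence for such costs is correlational, so I must check our own flies.

I'll run RT-qPCR on both stocks, using adults at least three weeks old, a positive control and a host reference gene. If either carries Nora, I'll soak embryos from both in 3% bleach for three minutes and rinse twice in distilled water, a minute each time. Their bacteria will come from cultured commensals, never from untested flies' droppings.

Allowing two generations or more, I'll retest before collecting. Routine flipping seems to spread infection, so I'll handle them separately and also test old flies from every cohort.

Then I'll compare medians from three independent cohorts, including another wild type, by ANOVA with corrected comparisons. Only a surviving gap earns a second allele and mechanistic work.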